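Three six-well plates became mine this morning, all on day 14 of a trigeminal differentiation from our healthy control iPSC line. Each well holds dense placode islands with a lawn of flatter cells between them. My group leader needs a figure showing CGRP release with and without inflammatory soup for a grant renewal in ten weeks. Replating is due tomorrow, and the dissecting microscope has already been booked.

I can cancel that booking. Dissecting out the islands would give me tidy neurons that no longer express CGRP, and I would find out too late to repeat the run. The lawn seems to be what holds them in the peptidergic state, so it comes along.

Today I'll prepare Matrigel plates and medium with N2, B27 (no vitamin A), 2 µM forskolin, 20 ng/mL BDNF and 0.2 mM ascorbic acid. Tomorrow I'll loosen islands and lawn together in Accutase, checking progress under the microscope, and ease them into single cells. Everything counts toward 200,000 cells/cm², so a 9.6 cm² well needs 1.92 million.

Day 55 falls about six weeks from now. I'll then collect medium after 24 hours of soup or vehicle, both with identical forskolin, and plot the ELISA ratio. Experience with this procedure is narrow, so spare wells will go to CGRP and neuronal co-staining and to 80 mM KCl for four hours. The figure legend must describe these as mixed cultures.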